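Myelin transcripts in a preparation of astrocytes might be read, hastily, as evidence that these brain cells express myelin genes. But the ACSA-2 antibody beads used to isolate them from juvenile mouse forebrain also recover many cells of the myelin-forming lineage, probably because some display the same antigen. The RNA may belong to these passengers.

Staining can mislead in the same way. The antibody CC1 ordinarily identifies myelin-forming cells, but shortly after spinal cord injury it can mark nearby neurons too, for reasons unknown. Neuronal proteins may then be assigned to the wrong cells. Each method lends one population the properties of another that answers to its marker.

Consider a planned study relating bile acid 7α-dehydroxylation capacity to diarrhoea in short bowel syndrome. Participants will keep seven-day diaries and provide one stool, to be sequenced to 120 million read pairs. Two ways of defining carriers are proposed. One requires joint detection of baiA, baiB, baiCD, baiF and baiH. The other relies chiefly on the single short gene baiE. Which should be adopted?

Either definition uses a tag as proof of identity in an atypical community. Requiring more tags helps only if the other inhabitants are unlikely to supply them all.

The five-gene rule behaves like the beads or the stain, and its passengers are probably bacteria with other members of the same enzyme families. All five genes can be found in short bowel samples containing almost no secondary bile acids. Noncarriers would thus crowd the carrier group and obscure any association with diarrhoea.

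Adopt baiE, which discriminates better on the limited evidence available. Its shortness is tolerable here, since a carrier at 0.1% abundance should yield about seventeen fragments, and two independent ones are required. Record baiG and baiI as support, but do not exclude a producer for lacking them. Negatives need broad references, covering uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25 as well as Clostridium scindens. With these, start at 80% identity over 30 residues, and resist simply lowering it, since distant baiE-like genes occur outside complete operons. Settle the final cutoff against fecal bile acids in a subset.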